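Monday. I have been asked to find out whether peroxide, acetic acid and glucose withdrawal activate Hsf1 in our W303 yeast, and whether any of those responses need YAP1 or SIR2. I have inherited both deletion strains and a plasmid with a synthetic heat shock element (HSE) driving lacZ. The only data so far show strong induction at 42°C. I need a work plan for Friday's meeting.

The heat data tell me only that this plasmid reports heat. HSE-lacZ can pick up peroxide and nearly miss starvation, whereas tagged Hsp26 and Btn2 can pick up starvation and nearly miss peroxide. If I screened with one kind and demanded confirmation from the other, I might throw away both responses. The evidence is thin and labs disagree, so my own pilot has to decide.

First, I will build the panel in wild type and both deletions. Each gets HSE-lacZ and, in separate strains, GFP tags at the BTN2 and HSP26 loci. I will read β-galactosidase activity per milligram of protein and blot GFP against actin.

Second, I will hold cultures at OD600 0.2-0.8, because heat induction fades in denser cultures and stationary cells already carry plenty of Hsp26. Each wild-type reporter gets an initial test of 20 minutes at 42°C after growth at 30°C.

Third comes the step that matters most, which is trying every reporter against every stress over several doses and times. My peroxide series will include 3 mM for 30 minutes. I will follow 0.05% and 2% glucose for several hours, expecting a small effect. Mocks get transferred too, since fresh medium changes responsiveness.

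Fourth, I will tabulate treated signal divided by matched mock signal, and assign each stress whichever reporters rise reproducibly in wild type. One is enough to make a candidate. If acetic acid moves none, I will write "activation not detected."

Fifth, I will mutate the HSEs in each responding promoter and look for loss of induction, since Msn2 or Yap1 could be driving the native genes.

Finally, I will score the deletions with the assigned reporters. Wherever a response vanishes, a second stress must show that the reporter still works. Heat may not serve, because losing SIR2 can remove heat induction of lacZ while sparing peroxide induction.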